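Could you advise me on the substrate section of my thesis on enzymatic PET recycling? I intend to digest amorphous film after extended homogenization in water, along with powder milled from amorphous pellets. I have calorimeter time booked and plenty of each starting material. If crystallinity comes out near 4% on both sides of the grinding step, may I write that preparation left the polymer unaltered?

Crystallinity figures come from melting and cold-crystallization peaks, which cannot separate mobile from rigid amorphous PET. Extended wet homogenization makes some mobile material in film rigid at essentially constant crystallinity, so matching figures would not justify your sentence.

Run first-heating differential scanning calorimetry, calibrated for heat capacity, on ground and starting samples. Divide each glass-transition heat-capacity step by 0.405 J/(g·K) for the mobile fraction. Subtract that and fractional crystallinity from one for the rigid fraction. Freeze your pellets in liquid nitrogen before milling, and tabulate all three fractions for every substrate.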